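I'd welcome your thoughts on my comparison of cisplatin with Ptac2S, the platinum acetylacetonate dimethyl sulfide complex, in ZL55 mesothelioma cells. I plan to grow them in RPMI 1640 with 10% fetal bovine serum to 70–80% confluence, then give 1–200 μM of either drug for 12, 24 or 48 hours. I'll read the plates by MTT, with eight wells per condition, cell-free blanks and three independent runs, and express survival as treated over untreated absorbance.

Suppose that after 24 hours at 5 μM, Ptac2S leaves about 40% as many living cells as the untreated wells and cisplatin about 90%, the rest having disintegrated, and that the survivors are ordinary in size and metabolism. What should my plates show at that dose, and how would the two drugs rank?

Let's start with what makes the colour. Living cells reduce MTT to formazan, and we've stipulated that the survivors have ordinary size and metabolism while the dead cells have disintegrated. Each survivor should therefore contribute a normal signal, and the debris almost none.

Could the drugs contribute colour themselves? Ptac2S carries acetylacetonate and dimethyl sulfide, so we might wonder about direct MTT reduction. But dimethyl sulfide is a thioether, a poor reductant under these conditions, and 5 μM drug is tiny beside the roughly 1 mM MTT normally used. To erase the gap between the drugs, it would need to supply half the signal of an untreated well, which is implausible. Neither complex absorbs appreciably near 570 nm at this dose, and our blanks cover the background from serum and phenol red.

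Next come the medium and stock solvent. Serum proteins and sulfur compounds bind platinum, and DMSO would deactivate cisplatin, which is why we'd dissolve it in saline. Those effects change how many cells die, however, and our supposed survival figures already include them. They don't alter how the survivors are counted.

Finally, we have the plate itself. Starting at 70–80% confluence, the controls may be crowded a day later, and a flattening absorbance response would make treated wells look somewhat healthier. With ordinary MTT incubation and readings in the linear range, we'd expect a modest shift at most. It would take severe saturation to make 40% resemble 90%, and that would not reverse their order.

So at 5 μM and 24 hours, we should see blank-corrected absorbance of about 40% of control for Ptac2S and about 90% for cisplatin. Ptac2S ranks as clearly more potent, with a 24-hour IC50 somewhat below 5 μM, while cisplatin's lies above that dose.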